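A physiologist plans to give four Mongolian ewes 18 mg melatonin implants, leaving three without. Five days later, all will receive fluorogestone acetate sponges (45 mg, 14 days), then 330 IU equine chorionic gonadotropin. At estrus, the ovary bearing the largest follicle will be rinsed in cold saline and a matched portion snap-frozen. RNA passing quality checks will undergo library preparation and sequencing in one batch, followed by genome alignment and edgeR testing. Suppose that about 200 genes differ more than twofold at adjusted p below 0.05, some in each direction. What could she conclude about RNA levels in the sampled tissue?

RNA sequencing estimates relative transcript abundance by counting reads assigned to each gene. edgeR normalizes for library size and composition, then tests group differences against the variation between animals, with adjustment for the number of genes tested.

Library preparation and alignment do favour some transcripts through length, GC content and mappability. To create false differences, however, those biases would have to track treatment. Here each gene is compared with itself across samples that passed quality checks and went through one batch and one pipeline. Shared biases largely cancel, and random technical noise enters the variation that edgeR estimates. Processing is therefore an implausible source of twofold differences in 200 genes.

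She can conclude that relative RNA levels in the sampled ovarian tissue differ between melatonin-implanted and untreated ewes at synchronized estrus, with about 200 genes affected, some higher and some lower. With four ewes against three, individual fold changes are approximate and a small share of the list may be false discoveries, but the overall difference stands.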